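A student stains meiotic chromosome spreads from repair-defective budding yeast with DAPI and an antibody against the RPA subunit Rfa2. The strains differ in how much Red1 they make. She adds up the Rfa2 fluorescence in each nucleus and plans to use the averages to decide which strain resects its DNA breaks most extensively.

**Why might her totals mislead?**
They can include large RPA clumps in DAPI-poor regions. These become commoner as Red1 decreases, so they should inflate apparent resection in low-Red1 strains.

**Which control exposes this?**
Matched rad50S strains do. They make breaks without resecting them, yet still form clumps.

**What should she do instead?**
She should score clumps separately from chromosomal foci and tracks, keep clump-bearing nuclei, and check that chromosomal rad50S signal approaches baseline. Since this correction is unvalidated, she should measure resection physically with a hotspot Southern blot.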